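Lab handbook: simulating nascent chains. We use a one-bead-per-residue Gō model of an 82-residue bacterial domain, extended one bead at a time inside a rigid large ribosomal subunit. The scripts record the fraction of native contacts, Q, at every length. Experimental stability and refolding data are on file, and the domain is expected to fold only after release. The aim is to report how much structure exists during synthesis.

Most people first add residues as fast as possible, reasoning that haste can only lower Q. It can raise Q, apparently because beads arrive before earlier ones diffuse outward and so crowd together, even in domains that fold after release.

1. Fit the contact energy to the experimental folding free energy, because overstabilization traps partly folded chains inside.
2. Start with interval = real time per residue × (simulated refolding time / experimental refolding time), which preserves relative rates.
3. Time escape after release as a rough guide to transport. Distrust intervals far shorter than that.
4. Most importantly, compare mean Q at every length against a tenfold longer interval, with uncertainties from 30 to 50 independent trajectories each. Keep the shortest interval that matches its slower partner. Repeat before any speedup, since one factor of ten can introduce bias.
5. If faster growth raises Q, slow down. The evidence for crowding is thin, so check whether pausing growth removes the excess.
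6. Create partly folded chains inside using stronger contacts, then restore the fitted energy. Rapid melting indicates that low Q reflects instability rather than insufficient time.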